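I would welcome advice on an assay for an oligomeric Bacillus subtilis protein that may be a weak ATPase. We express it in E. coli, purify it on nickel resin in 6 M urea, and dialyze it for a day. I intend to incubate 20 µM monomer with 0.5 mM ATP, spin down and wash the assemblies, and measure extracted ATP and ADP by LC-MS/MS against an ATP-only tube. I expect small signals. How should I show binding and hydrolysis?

Your most important addition is protein that never receives ATP. Urea and dialysis may leave E. coli ATP and ADP attached, and your present blank would let them pass as binding and product. Evidence on the amount is sparse. It is probably a trace, but that could matter with signals like yours.

First, extract some of the dialyzed stock directly. Next, run protein alone and buffer alone in parallel with your two planned tubes, using one batch throughout. Wash all four alike, measure recovered protein, and extract with 80% methanol containing labeled standards. Calibrate in a matrix you have confirmed is nucleotide-free, because your protein's extract would bury the background in the intercept.

For each nucleotide, report these molar ratios:

- Total = (complete reaction − ATP alone)/recovered monomer.
- Baseline = (protein alone − buffer)/that sample's recovered monomer.
- Gain = total − baseline.

Only a gain beyond replicate uncertainty supports additional binding.

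For hydrolysis, take timed aliquots before pelleting. Subtract the ADP formation rates of ATP alone and protein alone from the complete reaction's rate, then divide by monomer concentration. Confirm with phosphate release, a mock purification, and active-site mutants, each with its own baseline.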